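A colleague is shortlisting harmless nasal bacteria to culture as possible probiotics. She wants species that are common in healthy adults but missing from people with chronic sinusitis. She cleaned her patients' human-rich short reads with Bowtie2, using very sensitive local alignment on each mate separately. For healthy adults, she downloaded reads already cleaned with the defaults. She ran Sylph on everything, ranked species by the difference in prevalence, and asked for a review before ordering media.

Most people would first refilter a few healthy samples, see little change in Bray-Curtis dissimilarity, and approve the ranking. However, that measure follows abundant organisms, while this shortlist depends on detection. The filter used on the patients can remove about two-thirds of Sylph's nasal species calls, chiefly scarce ones. A species could top her list through processing alone.

She should return to her input reads and put both cohorts through two T2T-CHM13 filters, default end-to-end and unpaired `--very-sensitive-local`, matching any earlier cleaning as well. After retaining pairs with two surviving mates and profiling identically, she should compute 1 − (sensitive count / default count) per sample. She can then rebuild the ranking within each filter and favour candidates that rank well in both.

A candidate that vanishes under stricter filtering needs its discarded reads aligned to its own genome and the human genome. Widely distributed, full-length bacterial matches support its presence. Better human matches suggest she would be trying to culture something that was never there. The media order should wait for these checks.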